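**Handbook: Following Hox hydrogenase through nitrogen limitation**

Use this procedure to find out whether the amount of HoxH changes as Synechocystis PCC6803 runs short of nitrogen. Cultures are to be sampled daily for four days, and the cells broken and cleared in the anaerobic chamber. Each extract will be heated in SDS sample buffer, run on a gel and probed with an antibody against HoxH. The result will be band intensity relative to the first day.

In cleared Synechocystis extract under about 3.6% H₂, net benzyl viologen reduction by Hox lasts only around half an hour, even with air excluded. That is why extracts for long activity assays are desalted anoxically and given 2.5 mM reduced glutathione. Here the protein is deliberately denatured, and the antibody detects HoxH whether or not it was active, so ordinary preparation is right.

1. Keep samples cold and include protease inhibitors, because degradation would weaken the band.
2. Clear every lysate identically, so that each day's sample represents the same fraction.
3. Measure protein before adding sample buffer, whose ingredients interfere with many protein assays.
4. Heat in reducing SDS buffer to unfold and separate the subunits. The open bench is fine, since catalysis is no longer needed.
5. Load equal protein beside a dilution series, which shows where the signal is linear.
6. Stain the membrane for total protein before probing, so you can correct for uneven loading and transfer.

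Run the blot as usual, and report the normalized signal as HoxH abundance.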